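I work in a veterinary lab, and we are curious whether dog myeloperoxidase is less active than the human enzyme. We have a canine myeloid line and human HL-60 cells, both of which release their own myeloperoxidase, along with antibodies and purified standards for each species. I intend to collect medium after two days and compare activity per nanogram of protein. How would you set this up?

Secreted myeloperoxidase is permanently inactivated by hydrogen peroxide in culture, unequally between lines, yet still registers as antigen. That could masquerade as a species difference. Grow both lines in the dark in complete medium with catalase, refreshed daily, and add more at harvest. Rescue is documented in only a few lines, so check yours with and without it, titrating from 0.5 µM to a common plateau. Capture the enzyme with antibody and wash before adding TMB, since catalase steals the assay's peroxide. Divide by separately measured antigen, and trust only differences that outlast saturating protection.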